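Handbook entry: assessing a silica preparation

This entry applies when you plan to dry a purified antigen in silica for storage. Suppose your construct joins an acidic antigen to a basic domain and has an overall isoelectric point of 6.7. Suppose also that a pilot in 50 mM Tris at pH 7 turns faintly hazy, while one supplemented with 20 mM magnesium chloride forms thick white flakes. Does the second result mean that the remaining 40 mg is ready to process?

Most people would scale up the tube with more solid, but precipitate does not prove protein capture. The fusion of Ag85b to Sbi III-IV gives almost no filterable powder in Tris, and magnesium increases its precipitate while leaving most protein behind. Glycine gives nearly complete capture, for reasons that remain uncertain. Other constructs may or may not follow suit, so test yours.

1. Compare 50 mM Tris at pH 7 with 50 mM glycine at pH 7.4 in duplicate 1 mL reactions at 1 mg/mL. This costs only 4 mg. Include protein-free blanks to reveal background signal.
2. Add prehydrolysed tetraethyl orthosilicate at 1:50 and take the pH, because you will need to reproduce it.
3. Wait one hour, centrifuge at 14,500 × g, and wash with 200 µL of water. Assay both liquids against buffer-matched standards. This is the deciding measurement, since any protein there has escaped collection.
4. Select the condition leaving the least protein behind. Tris is acceptable if it captures the protein and releases it intact. If both buffers fail, try a pH series or 20 mM calcium chloride in Tris. Calcium captures most of the Ag85b fusion, though less than glycine, and its scale-up and heat protection are unproven.
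5. Check retention on a 0.7 µm filter, because particles that pellet may still pass through. Scale up at the recorded pH, assay the filtrate as it collects, and dry the solid for 24–48 hours.
6. To test release, treat 1 mg for one hour with 0.5 mL each of 50 mM Tris at pH 7 and 190 mM sodium fluoride at pH 2.9. Follow hydrofluoric acid precautions, since acidified fluoride forms that acid.
7. Exchange the buffer and check recovery against input, integrity and activity, because capture alone does not establish function.

Treat the flakes as inconclusive, and hold back the 40 mg until the liquid assays identify a working buffer.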